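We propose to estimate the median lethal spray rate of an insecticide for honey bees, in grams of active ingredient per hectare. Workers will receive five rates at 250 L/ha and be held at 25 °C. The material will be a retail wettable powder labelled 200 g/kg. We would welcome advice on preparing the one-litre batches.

Your whole series will depend on a supplier's description of one lot. Such descriptions leave room for variation, which then gets credited to the named substance. Gold nanoclusters, for instance, glow with different brightness when grown in different grades of the same protein, albumin. Here the variable is the powder's strength: a shortfall would inflate your lethal rate, and an excess would exaggerate toxicity.

Pesticide content can stray from the label by a quarter or more, so please assay three portions by validated chromatography first. For your volume and deposit, the grams of powder per batch equal 4 × target rate (g/ha) ÷ measured content (g/kg). Analyse each stirred batch as loaded, weigh sprayed discs to obtain the deposit, and fit mortality against measured concentration multiplied by measured deposit.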